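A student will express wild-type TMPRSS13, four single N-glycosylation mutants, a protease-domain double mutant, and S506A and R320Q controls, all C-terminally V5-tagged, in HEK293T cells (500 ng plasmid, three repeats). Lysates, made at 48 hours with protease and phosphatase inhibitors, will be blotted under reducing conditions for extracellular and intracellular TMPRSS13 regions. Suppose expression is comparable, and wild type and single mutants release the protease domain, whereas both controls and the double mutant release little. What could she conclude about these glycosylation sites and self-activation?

She could conclude that no single site is essential, but that efficient self-activation in these cells requires at least one of the two protease-domain glycosylation sites. Those two sites act redundantly.

TMPRSS13 is made as a zymogen. Cleavage after Arg320 leaves the protease domain attached by a disulfide bond, so it appears as a separate fragment on a reducing gel. R320Q removes the cleavage site, and S506A removes the catalytic serine. Poor release from S506A shows that the cleavage depends mainly on TMPRSS13's own activity, rather than on another cellular protease. The double mutant resembles these controls despite comparable expression, so its defect lies in activation and cannot be put down to a shortage of protein.

Could the V5 tag, which adjoins the protease domain, produce this pattern? It is a short peptide present on every construct, and the tagged wild type and all four single mutants activate. It therefore permits folding and self-cleavage, and would have to interfere selectively with the double mutant to mislead her. Nothing suggests that, so the difference is reasonably assigned to the mutations.

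The blots do not say whether the glycans assist folding, transport out of the endoplasmic reticulum or the cleavage step itself. They do show that either protease-domain site can support self-activation, whereas losing both largely prevents it.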